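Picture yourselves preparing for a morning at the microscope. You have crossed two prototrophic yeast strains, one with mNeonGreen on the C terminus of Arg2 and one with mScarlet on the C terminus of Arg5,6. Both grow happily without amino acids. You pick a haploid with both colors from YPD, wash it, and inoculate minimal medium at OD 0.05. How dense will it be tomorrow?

Most of you would say saturated, like the parents. Some would add that Arg5,6 gets cut, leaving mScarlet on the reductase while Arg2 binds the kinase. Nevertheless, expect perhaps OD 0.1 to 0.2, from stored nutrients. Tagging both proteins can make yeast require arginine, possibly because a larger assembly tolerates just one disturbance.

Your particular fluorophores might differ, so spot tenfold dilutions of wild type, parents and double on minimal agar, with and without 1 mM arginine. Look for the double alone needing the supplement. Do it again in every mutant, because genotype can change which pair fails.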